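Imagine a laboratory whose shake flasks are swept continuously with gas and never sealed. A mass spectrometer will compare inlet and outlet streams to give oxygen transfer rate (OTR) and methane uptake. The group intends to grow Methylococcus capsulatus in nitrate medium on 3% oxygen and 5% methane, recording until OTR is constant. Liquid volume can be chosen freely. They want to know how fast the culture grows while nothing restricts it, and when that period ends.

Question 1. Can the group assume that growth is unrestricted until OTR becomes constant?

No. In intermittently sealed flasks on oxygen-poor feed, this organism's OTR begins slowing about six to nine hours ahead of its plateau. Counting that shoulder as exponential growth delays the apparent endpoint and lowers the fitted rate. Whether continuously vented flasks show it is an open question. It might come from declining headspace oxygen, or from the cells respiring more slowly as dissolved oxygen falls. Since neither explanation is established, doing away with closures is no assurance that it disappears, and the group must examine its own curves.

Question 2. How should they find out what sets the plateau?

They should estimate the oxygen ceiling as the transfer coefficient times the saturation concentration for their 3% oxygen gas, using a shake-flask correlation based on osmolality, shaking speed, orbit, flask diameter and fill. They should also confirm that methane uptake lies well below its own transfer capacity. Next, they should run several volumes and align the exponential phases if lags vary. Larger fills that slow earlier and plateau lower, close to their oxygen ceilings, indicate oxygen transfer limitation when methane has capacity in reserve.

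If the bend is unchanged across volumes, they should vary nitrate and watch whether it moves. A shortage brings the bend earlier at lower nitrate, after which this nitrogen fixer rises more slowly to the same plateau. Curvature alone thus does not demonstrate shortage, and plateau height does not rule it out.

Question 3. Which readings give the two answers they want?

This choice affects the result most. They should plot ln(OTR) against time and compare the moment it first stops being linear with the moment OTR levels off. If these coincide at a sharp corner, no allowance is needed. If they are separated, the readings between them must be excluded. Either way, they should report the first straight rise's slope as the growth rate and its end as the end of unrestricted growth.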